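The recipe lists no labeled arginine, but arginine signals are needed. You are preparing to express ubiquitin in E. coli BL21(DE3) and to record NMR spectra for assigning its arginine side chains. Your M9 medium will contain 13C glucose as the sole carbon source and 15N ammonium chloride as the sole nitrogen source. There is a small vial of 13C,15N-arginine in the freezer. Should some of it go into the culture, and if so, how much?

**Diagnosis.** Nothing is missing from the recipe. The cells will make their own arginine from labeled glucose and labeled ammonium, so it will carry both isotopes, like every other amino acid in the protein.

**When the amount matters.** Trouble arises in selective labeling, where added arginine has to supply a label that the cells' own arginine lacks. For ubiquitin in this strain in M9, doses up to about 40 mg/L then give poor incorporation, whereas 80–120 mg/L labels most of the arginine. Labs do not all get the same results, so such preparations should begin at the higher dose, with incorporation checked before scale-up. In your medium, the carbon and nitrogen sources are already labeled, and this problem cannot arise.

**Procedure.**

1. Prepare M9 with your usual amounts of the labeled nutrients, typically 2–4 g/L of 13C glucose and 1 g/L of 15N ammonium chloride. Include the normal salts, supplements and antibiotic.
2. Leave out unlabeled yeast extract, tryptone and casamino acids.
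3. Grow a starter in the labeled medium, or pellet a rich-medium starter and resuspend it in M9 to limit carryover.
4. Inoculate the main culture and grow it to an OD600 of about 0.6–0.8.
5. Induce with 1 mM IPTG, express for your usual period, and harvest the cells.
6. Purify the ubiquitin and confirm its overall enrichment by intact mass, as you would for any uniformly labeled sample.
7. Record the assignment spectra, with offsets and spectral widths that cover the arginine side-chain resonances.

**If arginine signals are weak.** Provided that the mass is as expected, examine the acquisition settings and the sample pH. Guanidinium protons exchange with water, and their signals fade as the pH rises.

**Action.** Keep the vial for a selective labeling experiment, and grow this culture with no added arginine.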